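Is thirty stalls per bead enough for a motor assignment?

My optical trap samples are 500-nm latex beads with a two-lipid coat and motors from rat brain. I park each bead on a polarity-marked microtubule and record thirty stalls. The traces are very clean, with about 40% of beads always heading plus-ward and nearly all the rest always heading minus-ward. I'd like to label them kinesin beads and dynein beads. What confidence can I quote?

Lift each bead clear of the microtubule and coverslip, cut the trap briefly so it tumbles in view, then retrap it and test it again on the same microtubule. Your confidence depends on how many such placements you make, and at present you have one per bead.

Only about 8% of the surface can present motors to the track. Thirty stalls keep asking that same region, so your "dynein bead" may well have kinesin on its far side.

Taking p = 0.4 for a plus-ward placement, expect 2p(1−p), or nearly half, to switch on the first retest if all carry both motors. If your labels are right, none should switch.

Wait about 45 seconds for activity each time, and call a bead "both" as soon as it has stalled clearly each way. Otherwise, collect seven active placements, which puts the miss probability, 0.4⁷ + 0.6⁷, near 3%. That figure presumes independent placements and comparable beads, so check your own reversal rate. Label the existing traces only by their observed direction.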